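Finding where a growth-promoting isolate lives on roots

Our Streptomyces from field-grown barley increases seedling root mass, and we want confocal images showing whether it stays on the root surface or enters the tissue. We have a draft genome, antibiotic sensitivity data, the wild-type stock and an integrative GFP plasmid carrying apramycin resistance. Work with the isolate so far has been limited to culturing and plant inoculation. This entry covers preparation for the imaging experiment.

The images depend on obtaining a tagged strain. The usual soy flour mannitol agar (SFM) can support growth while yielding no exconjugants, so compare mating media before adjusting anything else. Support for the preferences below is limited, and your own plates should settle them.

1. Prepare casein starch agar with 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, at pH 7. Grow the isolate on this, SFM and ISP4 for seven days at 30, 35 and 40 °C to find the best spore source.
2. Pour both SFM and casein starch mating plates, plus ISP4 if it gave better sporulation, all with 10 mM MgCl₂. Sporulation is not a proven guide to transfer.
3. Prepare ET12567/pUZ8002 and S17-1 donors. The first avoids restriction of methylated DNA, but the second can be over ten times as productive where that barrier is absent.
4. Give spores ten minutes at 50 °C and two hours in broth at 37 °C to start germination. Mix 10⁷ and 10⁸ spores separately with 10⁷–10⁸ washed donors, since a very large donor excess can lower yield. Include plasmid-free donor controls on every medium, which should give no resistant colonies.
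5. After 14–20 hours at 30 °C, overlay with nalidixic acid and apramycin to select exconjugants. Check doses against the isolate, starting from 50 µg/mL each over the whole plate volume.
6. Wait at least ten days. Restreak creamy, shiny, nonsporulating colonies on selective agar lacking added magnesium or calcium, because these salts can reversibly make exconjugants resemble contaminants.
7. Record counts and exconjugants per recipient colony-forming unit. Choose by count, since imaging only needs a tagged line. If spores disappoint, try unheated, homogenized young mycelium with 60 mM CaCl₂.
8. Establish integration by amplifying both junctions and showing that the empty attachment site is gone. Image roots carrying tagged and wild-type bacteria at identical settings, so that autofluorescence is not read as GFP.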